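Does your software know what it is looking at? Ask it to measure bacterial biofilm, and it may simply add up dark shapes. In cultures under viral attack, those include clumps of mutant cells that lack biofilm's binding material altogether, so a serious defect can go unnoticed.

Ask it to count viable pollen, and it adds up stained spots. In some plant varieties these include droplets, probably of escaped cell contents, which lift the viability score every time the test is repeated.

Neither program checks identity, so samples rich in mimics acquire properties they don't have.

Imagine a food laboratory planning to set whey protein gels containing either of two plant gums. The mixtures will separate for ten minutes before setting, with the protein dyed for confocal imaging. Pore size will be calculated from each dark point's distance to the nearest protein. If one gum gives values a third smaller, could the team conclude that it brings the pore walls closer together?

This calculation also skips the question of identity, since the nearest protein needn't be a wall. A globule marooned in a pore would be the mimic, like the clump or the stained droplet. It would lower the result, by interrupting an open space, and the gum would get credit for a finer structure. Such trapping occurs in some hydrogel blends; whether it does in these is something to check.

The team should search pore interiors in both gels, because even correctly detected globules make these diameters too small. Size filters help with bacteria and pollen, but the test here is whether a piece of protein is surrounded by pore in all three dimensions. They should count such pieces as pore space, recalculate, and compare with manual wall-to-wall measurements. Only a difference that survives supports the claim.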